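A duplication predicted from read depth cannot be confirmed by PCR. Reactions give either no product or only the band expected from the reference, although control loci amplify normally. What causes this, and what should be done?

Most likely the primers do not span the new junction. A duplication usually preserves the normal sequence, so ordinary primers give the reference band, and depth boundaries can be wrong by kilobases. Find the exact ends from split reads, then place outward facing primers about 300 bases inside each end. If the ends remain uncertain, step primers along at 1 to 2 kb intervals and use a long range polymerase, adding 3 to 5% DMSO for GC-rich sequence.

Next, the copy may be inverted or inserted elsewhere, which needs primers matched to that arrangement. Alternatively, its ends may lie in long repeats, making the junction look like reference sequence. Finally, the call may be false, through GC bias or a collapsed repeat in the reference.

IGV is the quickest way to separate these. Compare the region with similarly prepared controls. Outward facing pairs suggest a tandem copy, same-strand pairs an inversion, and mates clustering elsewhere a dispersed copy. Low mapping quality points to repeats, while the same gain in controls suggests an artefact or reference problem.

If it stays unclear, measure copy number by ddPCR or qPCR with two internal assays, which needs no knowledge of the junction. A heterozygous duplication in a diploid gives three copies against two. If the gain holds, use long reads to resolve it.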